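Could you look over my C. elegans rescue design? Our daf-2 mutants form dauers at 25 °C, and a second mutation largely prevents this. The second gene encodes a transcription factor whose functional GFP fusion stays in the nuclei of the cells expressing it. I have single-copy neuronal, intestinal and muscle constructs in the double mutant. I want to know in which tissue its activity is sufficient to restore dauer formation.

Your design suits the question, and you can read it in the ordinary way.

I would hesitate if you were restoring a proprotein convertase. Those enzymes enter the secretory pathway and sometimes rescue from tissues lacking detectable substrate, with intestine doing at least as well as neurons in insulin-dependent dauer formation. The evidence is limited and varies between labs, and other phenotypes respond only to particular neurons, so you would need to check several tissues and use local knockouts. Your protein stays in the nucleus, however, so it acts in the cells that make it.

Confirm by GFP that each construct is confined to its intended tissue and expressed at a similar level. Grow synchronized progeny at 25 °C beside daf-2 animals and non-transgenic double mutants, and score dauers blind on several days. Divide each line's gain in dauer frequency over the double mutant by the difference between those two controls.

A value near one means that activity in that tissue is sufficient. The factor may control signals that travel onward, but that leaves your conclusion intact.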